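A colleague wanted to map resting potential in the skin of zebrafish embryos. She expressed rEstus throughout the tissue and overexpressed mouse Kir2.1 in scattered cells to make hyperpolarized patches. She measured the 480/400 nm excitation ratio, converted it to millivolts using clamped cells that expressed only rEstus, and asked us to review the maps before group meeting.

Kir2.1 is present in the patches but missing from the calibration cells. This channel can compress the rEstus response and shift its midpoint positive, independently of ion flow. Taking a ratio does not cancel that, so the patches may be assigned incorrect voltages.

The effect is known only from cell lines, so she should check it by clamping her cells from −120 to +80 mV with and without Kir2.1. If the curves differ, she needs calibrations matched for channel expression, or a switch to Kir2.2 with its hyperpolarization and interference checked.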